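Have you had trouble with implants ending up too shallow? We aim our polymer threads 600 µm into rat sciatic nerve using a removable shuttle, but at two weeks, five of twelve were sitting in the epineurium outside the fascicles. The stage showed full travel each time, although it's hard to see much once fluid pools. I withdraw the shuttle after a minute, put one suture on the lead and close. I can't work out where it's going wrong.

My best bet is that they never entered a fascicle, since stage travel doesn't prove penetration. In order of likelihood:

1. The nerve dents or rolls away, or the shuttle bows. Support the nerve, wick away fluid, sharpen the shuttle and, if needed, nick the epineurium. A tip that skates or moves with the nerve can cut the buckling load eightfold, so if you see bowing, shorten or stiffen the shuttle, sizing it as fixed-free (K = 2) plus a margin.

2. The shuttle drags the thread back. Hold the thread during withdrawal, and check that any adhesive really dissolves within your minute.

3. The lead pulls out later. Anchor it to the epineurium with 10-0, leave a slack loop and add a second anchor.

To distinguish them, mark threads 600 µm from the tip and film a terminal insertion. Check the mark at full travel, after withdrawal and after flexing the leg, then section the nerve. If the threads are inside fascicles that day, suspect later migration.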